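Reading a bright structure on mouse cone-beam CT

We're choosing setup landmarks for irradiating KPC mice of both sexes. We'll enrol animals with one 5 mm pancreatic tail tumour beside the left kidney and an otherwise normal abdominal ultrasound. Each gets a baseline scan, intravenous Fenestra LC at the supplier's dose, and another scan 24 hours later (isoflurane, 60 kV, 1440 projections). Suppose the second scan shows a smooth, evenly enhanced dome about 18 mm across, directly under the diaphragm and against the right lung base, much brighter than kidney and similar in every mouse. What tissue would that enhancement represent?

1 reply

Start with where the agent goes. Fenestra LC is an iodinated lipid emulsion that resembles chylomicron remnants and is taken up by hepatocytes, with eventual excretion into bile. The main way to be fooled at 24 hours would be if the iodine had already moved on and something else were now the bright object. Clearance in mice is slow enough, though, that the liver can remain enhanced a day later, while the blood pool has faded and the kidneys retain little. The gallbladder can be bright by then, but it is only a few millimetres across and could not make an 18 mm dome.

The spleen deserves a thought, because it also takes up this emulsion and can enlarge in KPC mice. However, it is an elongated strap on the left, near your pancreatic tail tumours. To reach the right lung base it would have to be grossly enlarged or displaced, which your ultrasound screen would catch.

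Could it be tumour? The primary is 5 mm and beside the left kidney, so both size and position are wrong. KPC tumours do spread to the liver, but those deposits lack hepatocyte uptake and would appear as dark defects. They would also vary between animals, whereas you describe something smooth, uniform and reproducible.

That leaves an imaging artefact. Breathing blurs the diaphragm over 1440 projections, and beam hardening at 60 kV can shift grey values, but these produce soft edges, streaks and shading. Neither would fill an organ-sized volume evenly and lift it far above kidney, and both would also be present on the baseline scan you already acquire.

So the enhancement is normal liver parenchyma, specifically the hepatic dome, with contrast retained in hepatocytes. I'm very sure of that, and would label it as liver without further imaging. Since the dome moves with respiration and sits some distance from your target, use it for orientation rather than as a stand-in for the tumour's position.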